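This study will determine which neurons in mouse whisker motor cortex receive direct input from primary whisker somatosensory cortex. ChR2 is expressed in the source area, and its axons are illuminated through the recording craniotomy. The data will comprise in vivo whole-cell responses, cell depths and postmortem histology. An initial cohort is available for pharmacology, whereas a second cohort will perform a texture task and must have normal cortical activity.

Most investigators would begin with the slice combination of micromolar TTX and 4-AP, assuming that TTX removes every response until 4-AP restores the direct ones. With strong light in vivo, direct EPSPs persist in TTX alone while indirect EPSPs are lost. We will therefore omit the convulsant and proceed as follows.

1. We will measure baseline EPSP amplitude and onset using 2 ms pulses, singly and in short trains, at about 20 mW over a 400 µm spot. Dimmer light can delay direct responses and obscure the timing difference.

2. We will apply 1 mM TTX to the surface and require that current injection no longer evokes spikes. The lowest adequate dose is unknown, but slice concentrations might leave deep neurons active and make relayed input appear direct.

3. We will repeat the baseline stimuli. Cells retaining an EPSP will be scored as connected. The others will be scored as having no detectable direct input, which allows for missed weak connections.

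4. In a subset, we will subsequently apply 20 mM NBQX and 30 mM AP5 topically, which should abolish a synaptic response. We will also inspect sections for opsin-expressing cell bodies in motor cortex, since these could imitate long-range input.

5. With approximately 15 cells scored, we will select the pre-drug latency cutoff that best divides the two classes. We expect it to lie near 5 ms.

6. We will classify the task cohort by this cutoff alone, using the same illumination. Substantial overlap during calibration will instead require TTX testing after each behavioral recording. As a check, connected cells should be concentrated in superficial layers.

Because the supporting evidence is limited, we will recalibrate for dimmer light, weaker expression or deeper targets. If this known direct pathway yields no responses in TTX, we will check light delivery and opsin expression, and consider 4-AP only afterward.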